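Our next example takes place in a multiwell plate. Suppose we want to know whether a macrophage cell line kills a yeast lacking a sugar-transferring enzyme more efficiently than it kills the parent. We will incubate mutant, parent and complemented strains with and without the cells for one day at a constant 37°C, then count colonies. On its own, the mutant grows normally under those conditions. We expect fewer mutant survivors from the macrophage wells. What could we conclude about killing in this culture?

Every colony comes from yeast still alive when we harvest the well, so the count combines multiplication with death. To blame macrophages for a low count, we need a growth control that reproduces the other conditions the yeast experienced.

In animals, a 37°C control can fail that requirement. Mice get close to 38°C at night, and that extra degree nearly stops certain mutants on agar. Cyclophosphamide also cools mice by about a degree, so interpreting rescue by that drug calls for growth tests at both temperatures and round-the-clock core readings.

Now look at our conditions. The wells remain at 37°C throughout, the mutant grows normally there, and our question goes no further than the plate. The control already covers the only temperature in the assay.

We therefore proceed in the ordinary way. Recover yeast from the whole well, and divide each strain's count with macrophages by its count without them. Compare with the starting count too, since a net loss distinguishes killing from slowed growth. Given a greater loss of mutant that complementation reverses, conclude that these macrophages kill it more efficiently.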